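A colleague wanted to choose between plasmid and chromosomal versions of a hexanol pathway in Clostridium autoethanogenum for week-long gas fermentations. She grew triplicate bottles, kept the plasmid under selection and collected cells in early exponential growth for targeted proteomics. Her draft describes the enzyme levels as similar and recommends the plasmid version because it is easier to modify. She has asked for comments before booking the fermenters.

The samples were taken too early to support this choice. Strains that match in early growth can separate by stationary phase, and plasmid expression may decline despite selection. Repeat the harvest as each strain reaches its plateau, with gas still available and before density falls. If possible, sample those cultures early too, and divide late abundance by early abundance. A ratio clearly below one indicates fading, which may mark the poorer producer. The link to production rests on limited evidence, so check final hexanol titers and let them decide.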